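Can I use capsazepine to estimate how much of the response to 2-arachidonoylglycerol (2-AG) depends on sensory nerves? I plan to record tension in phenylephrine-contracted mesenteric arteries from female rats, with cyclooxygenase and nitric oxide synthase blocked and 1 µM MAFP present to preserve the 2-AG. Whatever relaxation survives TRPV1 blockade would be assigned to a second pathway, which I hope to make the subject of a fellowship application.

Your second pathway could turn out to be relaxation from MAFP itself, which may occur above 30 nM. Use 30 nM for 40 minutes. That enhances the 2-AG response, and 3 µM capsazepine then almost abolishes it, so expect little remainder.

Before dividing up the response, compare MAFP alone with matched vehicle in a few contracted pairs, covering the incubation and a full curve's duration. If MAFP lowers tone further, reduce it and retest. If tone holds equally, run the capsazepine comparison and attribute the blocked portion to TRPV1-bearing sensory nerves.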